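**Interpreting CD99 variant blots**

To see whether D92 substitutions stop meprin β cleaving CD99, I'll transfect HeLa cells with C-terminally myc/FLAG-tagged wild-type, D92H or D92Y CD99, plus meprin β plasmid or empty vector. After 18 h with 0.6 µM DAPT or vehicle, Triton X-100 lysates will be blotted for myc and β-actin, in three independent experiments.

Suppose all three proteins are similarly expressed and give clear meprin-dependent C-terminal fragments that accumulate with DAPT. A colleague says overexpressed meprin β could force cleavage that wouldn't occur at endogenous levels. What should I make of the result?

I first wonder how much excess enzyme could hide. Transfection might raise meprin β by orders of magnitude, and DAPT lets fragments accumulate for 18 h. As a rough illustration, if wild type were cut with a half-time of 20 minutes and a variant ten times more slowly, both would be largely processed and could give similar bands. So a sizeable slowing could go unseen. But the question is whether the substitutions stop cleavage, and extra enzyme only reveals a reaction the variant can still undergo. Clear fragments from all three, dependent on meprin and stabilised by DAPT, indicate shedding followed by the usual γ-secretase processing.

I also wonder whether the same bond is being cut. Meprin β favours an acidic residue just after the cleaved bond, and CD99 has other aspartates nearby. Moving the cut a few residues changes the fragment by roughly 0.2 to 0.6 kDa, which this blot would probably miss. That is a plausible explanation for continued cleavage, and it leaves the conclusion intact.

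I would conclude that neither D92H nor D92Y abolishes meprin β-dependent cleavage of CD99 in these cells. The colleague's point limits claims about equal efficiency at endogenous levels, but it doesn't overturn that finding.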